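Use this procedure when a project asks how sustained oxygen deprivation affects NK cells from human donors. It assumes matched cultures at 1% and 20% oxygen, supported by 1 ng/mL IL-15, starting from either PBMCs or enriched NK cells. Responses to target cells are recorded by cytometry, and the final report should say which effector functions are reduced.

1. Match the culture length to the question before seeding. Extending it to a week seems likely to strengthen the effect, yet it can hide or invert it. Normoxic NK cells multiply and their cytokine production wanes, whereas hypoxic cells remain largely undivided. This probably drives the IFN-γ inversion, although it explains CD107a less convincingly.

   | Purpose | Choice | Reason |
   |---|---|---|
   | You want flow evidence of suppression with K562. | Use whole PBMCs on day 3. | CD107a and IFN-γ are both reduced. |
   | You want killing or proliferation. | Day 7 is suitable. | These deficits persist, although PBMC CD107a has converged and IFN-γ is higher in hypoxia. |
   | You need enriched NK cells. | Consider antibody-coated targets on day 3. | These expose a degranulation deficit, as in PBMCs, without a clear IFN-γ deficit. K562 flow responses differ little on either day. |

2. Maintain culture oxygen through the five-hour stimulation, so that each arm is tested under its intended condition.

3. Express each donor's result as (stimulated − unstimulated at 1%) / (stimulated − unstimulated at 20%), using NK percent-positive values. Always show the separate responses, because the quotient rises whenever the control weakens.

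4. Establish local effect sizes with several donors harvested on days 3 and 7. Stain the starting cells with a proliferation dye so that any excess hypoxic IFN-γ can be re-examined within a single dye peak. If the excess diminishes, suspect division. This also guards against mistaking cohort differences in growth for differences in oxygen sensitivity.

5. Base cytotoxicity claims on target death. The defect emerges by day 3 and outlasts the CD107a deficit. It comes with lower TRAIL and granzyme B, and staining the latter is a useful supplement for small samples.

6. Validate the schedule in your own chamber. The evidence is sparse, covers only two harvest days, and comes from hypoxia under pressure, which can itself enhance degranulation. Revalidate after feeder expansion or with high-dose IL-15, since either leaves cells better able to kill at low oxygen.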